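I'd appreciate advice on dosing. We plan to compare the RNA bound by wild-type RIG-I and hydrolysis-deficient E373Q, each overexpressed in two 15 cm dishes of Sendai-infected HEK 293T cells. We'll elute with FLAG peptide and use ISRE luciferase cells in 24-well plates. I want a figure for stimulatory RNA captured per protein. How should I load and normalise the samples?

Before choosing doses, look at the step you are disabling, which frees a limited reagent from unproductive partners. Whenever such partners accumulate, less reagent remains for the productive ones. It is probably why too much oxygenase can slow a lysate assay: the spare enzyme holds on to accessory proteins that working complexes need.

For you, the reagent is RIG-I and the unproductive partner is host RNA, which probably occupies the mutant in place of viral RNA. If you simply loaded extra to offset its higher yield, you would expect matching signals and might discard a real blank as a technical failure.

Although E373Q brings down about threefold more RNA, that RNA is essentially inactive in reporter cells, so prepare for much more than a threefold gap. Load 250 ng of each, with a wild-type dilution series and an irrelevant-protein pulldown for background. Read relative activity per mass, A, from the series. Multiply it by Y, the mutant-to-wild-type ratio of RNA per recovered protein. A × Y is your figure, and it should fall far below the value of one that unchanged capture predicts. Give an upper bound if the signal is indistinguishable from background.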